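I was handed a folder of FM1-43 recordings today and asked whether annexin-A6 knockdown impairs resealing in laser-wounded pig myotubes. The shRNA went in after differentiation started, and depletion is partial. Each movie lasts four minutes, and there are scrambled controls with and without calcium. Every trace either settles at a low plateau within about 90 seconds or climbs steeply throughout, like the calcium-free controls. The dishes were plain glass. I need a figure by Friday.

Every trace falls into one of two well-separated shapes, and that settles my approach. Partial knockdown causes trouble when it produces slow rises or very high plateaus, which can leave about half the cells unclassified. If I saw those, I would ask for a repeat on gridded dishes and count which mapped cells had gone an hour after wounding. Here there are no intermediate curves to resolve. Annexin depletion can also block fusion, but the shRNA was added after differentiation began, and we have myotubes.

I will therefore use the ordinary kinetic analysis. I will set boundaries from the controls with and without calcium, call the low plateaus repaired, and call the steep rises unrepaired. For each independent experiment, I will divide unrepaired cells by all wounded cells and compare knockdown with scrambled.

Labs differ in what they see with this assay, so I will overlay all the individual curves to let everyone check the separation. The plain dishes were adequate, and I can make the figure from these recordings.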